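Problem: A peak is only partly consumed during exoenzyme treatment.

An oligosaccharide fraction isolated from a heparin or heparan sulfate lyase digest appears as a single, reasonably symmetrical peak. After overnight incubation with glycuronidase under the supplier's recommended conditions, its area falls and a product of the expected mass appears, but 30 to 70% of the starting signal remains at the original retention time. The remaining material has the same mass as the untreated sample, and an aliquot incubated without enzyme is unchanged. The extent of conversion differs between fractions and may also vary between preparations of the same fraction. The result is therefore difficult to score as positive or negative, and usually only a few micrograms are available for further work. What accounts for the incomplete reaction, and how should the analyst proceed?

The likeliest explanation is co-eluting isomers. Glycuronidase removes the terminal unsaturated uronate only when it lacks 2-O-sulfate, so an isomer sulfated there survives, and conversion varies with the proportions collected. However, 3-O-sulfated tetrasaccharides often resist partly or completely even without that sulfate. Less often, carried-over salt or failing enzyme stalls the reaction.

The analyst should desalt the survivor and divide about half among three small reactions: fresh glycuronidase, Δ4,5 2-O-sulfatase, and buffer alone. Each should include a known susceptible disaccharide as an internal control.

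Loss with fresh glycuronidase indicates incomplete digestion, while survival of the control indicates inhibition or inactive enzyme. An 80 Da loss with a retention shift after sulfatase confirms terminal 2-O-sulfation, even if the product resists glycuronidase, and the fraction should be reported as a mixture. Material resisting both enzymes probably has a free 2-OH and needs an orthogonal separation and MS/MS. If it is untagged, its UV spectrum can be checked against standards, since terminal 2-O-sulfation lowers the maximum near 232 nm by about 2 nm. Proportions should come from the remaining starting peak, because the glycuronidase product loses that absorbance.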